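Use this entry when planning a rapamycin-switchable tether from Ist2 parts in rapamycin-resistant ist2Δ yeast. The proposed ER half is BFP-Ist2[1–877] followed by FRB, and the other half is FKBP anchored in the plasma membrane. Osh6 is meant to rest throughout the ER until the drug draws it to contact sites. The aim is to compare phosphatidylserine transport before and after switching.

1. Image several untreated transformants beside full-length Ist2, with an ER marker. Tagged Ist2 lacking its plasma membrane anchor can mislocalize and look aggregated, and results vary from lab to lab.
2. Require even ER signal, including the nuclear ring, and confirm intact protein and Osh6 recruitment. Otherwise, "off" could mean that working protein is missing.
3. If it fails, first try another tag or cut point. Both are untested, so repeat the imaging.
4. Run the switching experiment with a construct that passes.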